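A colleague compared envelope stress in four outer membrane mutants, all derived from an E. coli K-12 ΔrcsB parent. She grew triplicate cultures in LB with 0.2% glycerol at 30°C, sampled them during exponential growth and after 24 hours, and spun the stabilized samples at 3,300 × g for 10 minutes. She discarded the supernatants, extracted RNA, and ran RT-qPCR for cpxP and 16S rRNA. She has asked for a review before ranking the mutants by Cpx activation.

Keep these samples and proceed with the standard relative expression analysis. The harvest was suitable for these strains.

Pelleting deserves a second look when envelope mutants make colanic acid. Envelope damage can activate Rcs, and cells that retain the resulting capsule may resist sedimentation, particularly after a day at 30°C with added carbon. Pouring off the liquid can then remove the cells of greatest interest. Modest mucoidy offers no reassurance in such strains, because anchored polymer may be inconspicuous on plates.

Here, every strain lacks RcsB, the regulator needed to switch on the capsule genes. That route to cell loss is closed, so there is no reason to repeat the harvest or add fucose assays. She can finish in the ordinary way.

1. She should inspect the melt curves and the controls lacking template or reverse transcriptase, and confirm that both primer pairs amplify with similar efficiencies near 100%.

2. She should average the technical replicates for each culture and check that 16S values are consistent across strains at equal RNA input within each phase.

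3. For each culture, she should calculate ΔCt by subtracting the 16S Ct from the cpxP Ct.

4. She should subtract the parent's mean ΔCt at the same sampling time to obtain ΔΔCt. Relative expression is 2 raised to the power of −ΔΔCt.

5. She should compare strains on the ΔCt scale, using independent cultures as replicates and allowing for multiple comparisons.

6. She should plot fold changes with confidence intervals, keeping the exponential and 24-hour samples separate.

The resulting order can be reported as Cpx activation, measured by cpxP transcript abundance, in the ΔrcsB background.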